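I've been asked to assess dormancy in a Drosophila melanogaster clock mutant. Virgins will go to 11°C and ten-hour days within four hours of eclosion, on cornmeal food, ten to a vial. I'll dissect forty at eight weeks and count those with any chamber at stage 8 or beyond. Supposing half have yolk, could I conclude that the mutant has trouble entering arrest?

I'd be judging a response long after its trigger began. Responses often wane under a lasting challenge, probably through adaptation. I remember that mood clips played before successive blocks of choices keep changing how people feel, yet lose much of their hold on the choices, for unknown reasons.

Here the cold would be steady while its hold on the ovary loosened. Week eight would understate the earlier arrest, and I could blame the mutation for ordinary behaviour.

The actual timing is a fact about these flies. Roughly half of wild-type females can have yolk at one to two weeks, it is rarest near three, and it returns in about half by six to nine without rewarming. My supposed result would therefore establish no defect. Deep arrest is a window that I must find for each strain. I'll sample the mutant and its own background at weeks 0, 1, 2, 3, 4, 6 and 9, four vials each time, and compare their minima.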